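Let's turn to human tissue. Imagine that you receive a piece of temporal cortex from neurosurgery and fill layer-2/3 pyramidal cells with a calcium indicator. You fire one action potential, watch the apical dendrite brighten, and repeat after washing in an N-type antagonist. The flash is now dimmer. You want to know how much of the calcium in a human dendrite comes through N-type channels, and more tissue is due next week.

What you have so far is a drug-sensitive fraction. To call it the channel's share, you need selective block and the same dendritic spike before and after.

Mouse layer-5 cells show why. In their proximal apical dendrites, N-type block makes calcium go up, because BK potassium channels are no longer recruited and the spike lasts longer. The T-type drugs ML218 and NNC 55-0396 together make the spike smaller, so they probably take credit for other channels' calcium. Don't carry those directions over to people. Findings differ among labs, and the human evidence is thin, so you have to look.

Next week, then, load a voltage dye and image the same dendritic location at 20 kHz, delivering the drug identically. Work toward eight to ten cells. Compare spike heights, line up the peaks, and subtract. Widening above baseline noise in the first half millisecond points to BK. In that case, give 1 μM iberiotoxin first, add your antagonist, and take one minus the ratio of calcium with both drugs to calcium with iberiotoxin alone. That describes the broadened spike. If the spike shrinks instead, report the share as unresolved.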